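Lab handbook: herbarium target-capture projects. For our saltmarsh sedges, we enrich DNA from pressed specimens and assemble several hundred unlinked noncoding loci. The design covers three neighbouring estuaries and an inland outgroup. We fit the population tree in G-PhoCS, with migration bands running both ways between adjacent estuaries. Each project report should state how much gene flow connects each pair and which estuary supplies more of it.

1. Launch three or more chains with different seeds. Above roughly one effective migrant per generation, runs can differ in amount and direction, probably because nearly panmictic populations preserve little record of who moved where. Smooth traces cannot exclude this.
2. For each band in each chain, calculate Nm = M × θ / 4, using the mutation-scaled migration rate and the recipient's mutation-scaled size. This gives migrants per generation.
3. If either direction exceeds about 1, distrust both estimates for that pair, since their ranking may reverse.
4. Before naming a source, simulate matching sizes, split times and sampling, with one-way and equal migration at Nm = 0.01, 0.1, 1, 2 and 10. Analyse these repeatedly with project settings, looking for wrong directions and false asymmetry. The threshold rests on limited evidence, so our design needs its own check.
5. Tabulate every chain, because pooling conceals conflict.
6. Seek independent support for extensive mixing, such as FST near zero.
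7. Report flagged pairs as having high gene flow of unresolved direction, unless both chains and simulations justify more.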